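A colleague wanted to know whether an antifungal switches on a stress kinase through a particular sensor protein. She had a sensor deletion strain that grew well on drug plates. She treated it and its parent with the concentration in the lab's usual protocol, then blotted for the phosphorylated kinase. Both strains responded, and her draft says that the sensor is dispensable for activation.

That conclusion needs a titration. Far above growth-inhibitory concentrations, a drug may reach the pathway by another route, even in a resistant mutant. She should estimate the parent's IC90, the concentration that cuts growth by 90%, and divide her dose by it. Next she should treat both strains with vehicle and about 1, 10 and 100 times the IC90, judging dependence at the lowest doses that clearly activate the parent. If the mutant responds only at the top, she should report that signaling requires the sensor over the lower range and bypasses it in excess drug.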